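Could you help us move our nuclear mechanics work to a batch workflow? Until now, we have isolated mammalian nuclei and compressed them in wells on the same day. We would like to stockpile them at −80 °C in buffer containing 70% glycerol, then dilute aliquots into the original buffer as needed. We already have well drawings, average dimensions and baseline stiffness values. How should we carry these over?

Rebuild your size and stiffness baselines from the stockpile, because nuclei can remain much smaller once their buffer is restored. For draft drawings, take 74% of the old nuclear width and 67% of the old height, then allow clearance.

These are tentative figures from one protocol. Replace them by sizing at least 20 nuclei before storage and 20 afterwards from a single isolation, using your working surface, buffer and delay. Finalise the wells from the thawed measurements, and judge stiffness only against controls that went through the same storage.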